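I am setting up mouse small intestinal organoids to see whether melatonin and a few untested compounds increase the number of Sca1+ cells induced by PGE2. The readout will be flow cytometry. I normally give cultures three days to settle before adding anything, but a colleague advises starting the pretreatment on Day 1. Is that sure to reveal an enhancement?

Yes, for 500 µM melatonin. It enhances PGE2 induction when given on Day 1, whereas your Day 3 schedule would miss the effect even with a working PGE2 control. Your other compounds may have different timing, but give each an early test before rejecting it.

Pretreat on Day 1, with melatonin as the reference, then stimulate with 500 nM PGE2. Include vehicle and single treatments of the same age, since younger cultures respond more strongly to PGE2. Call enhancement when the combined rise in Sca1+ cells exceeds the two separate rises added together.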